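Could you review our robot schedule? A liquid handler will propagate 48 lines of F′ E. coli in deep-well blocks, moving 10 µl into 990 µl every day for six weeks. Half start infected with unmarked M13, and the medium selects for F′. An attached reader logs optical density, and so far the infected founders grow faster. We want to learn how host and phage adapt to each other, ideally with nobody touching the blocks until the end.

Optical density reports on bacteria, and bacteria can keep growing quickly after their phage is gone. Your logs could look excellent while most infected lines lose M13, because daughters do not always inherit it and selecting F′ preserves only the receptor plasmid.

Give the robot a supply of susceptible cells. Each day, load a fresh overnight culture of uninfected ancestor, started from the freezer in the same medium and diluted 1:100. Program 980 µl of medium, 10 µl of the previous culture and 10 µl of that dilution per well. At similar undiluted densities, newcomers make up about 1% of the inoculum, so adjust the dilution if densities differ. These cells probably sustain the phage through new infections. They also bring gene flow, so dispense them into the controls too.

Schedule a manual check every fifth transfer and at the finish. Filter a sample from all 48 lines, spot 2 µl on ancestor seeded in 0.7% agar, and follow negatives with PCR for phage genes. This will show whether 1% suffices in your blocks.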